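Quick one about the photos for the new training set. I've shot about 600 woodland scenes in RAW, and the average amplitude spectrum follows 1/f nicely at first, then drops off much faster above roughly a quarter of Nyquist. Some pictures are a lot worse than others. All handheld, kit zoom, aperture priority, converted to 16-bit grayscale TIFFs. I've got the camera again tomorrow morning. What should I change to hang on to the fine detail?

Take a tripod. With that much variation between pictures, my best bet is camera shake, since aperture priority picks slow shutter speeds under trees. Shallow focus and moving leaves come next.

Shoot at f/5.6 to f/8, as diffraction costs detail from about f/11. Use ISO 100 to 400, a two-second timer and stabilization off. Set the zoom around 24 to 35 mm, focus in magnified live view, and keep close branches out of the frame. Go early while the air is still, and aim for 1/250 s if leaves are moving. Without a tripod, use manual mode at f/5.6 and 1/250 s with auto ISO and stabilization on, and keep the sharpest of three shots, accepting some extra noise.

Tonight, compare the EXIF data for your best and worst twenty pictures. Slow shutter speeds with streaks across the frame mean shake, wide apertures with one sharp depth mean defocus, and sharp trunks with smeared leaves mean wind. Check that noise reduction is off in your RAW converter too.

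Even perfect shots fall off toward Nyquist because of the lens and demosaicing, so crop centrally and downsample by two. Downsampling your existing pictures by four with a Lanczos filter puts the new Nyquist at about your current bend, which should rescue many of the 600.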